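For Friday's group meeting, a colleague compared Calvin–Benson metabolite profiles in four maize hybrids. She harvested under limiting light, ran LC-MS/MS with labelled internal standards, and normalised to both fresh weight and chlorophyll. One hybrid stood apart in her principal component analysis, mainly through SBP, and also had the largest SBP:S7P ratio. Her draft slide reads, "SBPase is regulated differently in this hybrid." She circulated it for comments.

The claim rests on a measurement that is unreliable in maize. Most apparent SBP can fail to incorporate ¹³CO₂, so the total may be several times the photosynthetic pool. An inactive store or a lookalike compound would escape both her internal standards and her normalisations, and nobody should assume it is equal across hybrids.

Before Friday, she should rerun the analysis without SBP. If the hybrid still separates, she can report a distinct profile. The ratio should be marked as unvalidated whichever way that goes.

To interpret SBP itself, she needs to expose each hybrid to ambient-level ¹³CO₂ in humidified air under growth conditions. Leaves should be freeze-clamped in the light over ten seconds to one hour, alongside unlabelled controls. With natural abundance corrected and good labelling of S7P confirmed, each compound's active fraction f is approximately one minus its unlabelled fraction at the plateau. The slide should then show both the original ratio and (SBP × f_SBP)/(S7P × f_S7P), noting that the latter assumes a fully renewed active pool and an unlabelled remainder. A surviving difference would suggest altered enzyme balance.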